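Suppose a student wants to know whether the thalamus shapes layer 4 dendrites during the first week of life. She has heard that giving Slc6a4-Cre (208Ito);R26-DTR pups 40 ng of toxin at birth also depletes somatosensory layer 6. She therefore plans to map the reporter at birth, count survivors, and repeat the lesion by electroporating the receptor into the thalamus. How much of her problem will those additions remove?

Take the mapping and counting first. They save no neurons, but they correct her picture of the lesion. She images at birth, while layer 6 is still faintly visible, and again at one week, when it is not. She counts everything labeled at either age, using fixed-width cortical strips, divides by the counts in toxin-treated Cre-negative pups, and multiplies by a hundred. For Tbr1-positive layer 6 neurons, she should anticipate something near fifty.

Now take the electroporation, done at embryonic day 11.5 with toxin at birth. That is a workable way to lesion the thalamus without the driver. Will it spare all of layer 6? Those neurons probably die because they carry the receptor themselves, in which case it should. But losing thalamic connections might also kill them or turn down their marker, so we cannot promise her a fraction, and she should count them again. Because transfection varies, she also cannot read a smaller dendritic effect as the share that layer 6 contributed.

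She should use electroporation to confirm the direction of the change, and test a comparable layer 6 lesion alone before crediting the thalamus.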